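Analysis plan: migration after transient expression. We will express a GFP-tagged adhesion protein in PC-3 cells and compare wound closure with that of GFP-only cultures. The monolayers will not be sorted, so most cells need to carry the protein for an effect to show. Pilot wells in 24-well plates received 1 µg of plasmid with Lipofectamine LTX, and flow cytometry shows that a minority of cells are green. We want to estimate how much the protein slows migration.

PC-3 senses foreign DNA strongly, and 1 µg per well may suppress expression, probably through antiviral defenses. A tenth as much can turn a positive minority into a majority, reducing dilution of the migration effect. Before scratching any monolayers, we will therefore compare 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, always with 2.75 µL lipid per 50,000 cells. We will omit carrier DNA, which could restore the stimulus. Evidence across constructs is thin, so we will score ours at 24 and 48 hours and measure migration at the lowest dose on the percent-positive plateau.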